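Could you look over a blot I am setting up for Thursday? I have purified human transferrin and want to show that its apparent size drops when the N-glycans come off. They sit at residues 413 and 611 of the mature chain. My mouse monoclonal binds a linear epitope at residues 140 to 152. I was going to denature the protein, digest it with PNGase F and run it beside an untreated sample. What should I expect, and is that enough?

A band on a Western blot appears where the protein has migrated, provided the antibody still recognizes it. PNGase F can affect both position and recognition, since it removes glycan mass and also changes the attachment asparagine into aspartate. If an occupied site falls in or next to a monoclonal's epitope, that change may erase the signal. Your epitope ends about 260 residues before the first N-glycan, so digestion will leave it as it was. Go ahead with your design.

Split one denatured sample in two, and add the nonionic detergent specified by the supplier so that SDS does not inhibit the enzyme. Add PNGase F to one half and buffer to the other, and incubate them together. Load equal amounts in neighboring lanes on a gel that resolves well around 80 kDa, then check transfer with your routine stain and probe normally.

Expect a clear band in both lanes, with the treated one a few kilodaltons lower. You can take that drop as N-glycan removal, and your one antibody is enough.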